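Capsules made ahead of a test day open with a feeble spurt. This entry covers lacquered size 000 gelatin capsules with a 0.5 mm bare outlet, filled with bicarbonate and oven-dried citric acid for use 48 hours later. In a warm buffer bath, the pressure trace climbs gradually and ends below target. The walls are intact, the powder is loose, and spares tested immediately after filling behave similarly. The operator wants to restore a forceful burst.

Suspect the drying step. It strips out water that helps produce gas, leaving the outlet longer to soften, and can more than halve burst pressure. Return to undried monohydrate. Prepare and foil-seal the capsules in air at 15–19% relative humidity, and hold them for up to three days at room temperature without desiccant. Where steady timing requires dried acid, also enteric-coat the body and outlet and allow 30 minutes in simulated gastric fluid before intestinal fluid. Softening is the likely mechanism but is unproven, so confirm the fix with fresh and stored pressure traces.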